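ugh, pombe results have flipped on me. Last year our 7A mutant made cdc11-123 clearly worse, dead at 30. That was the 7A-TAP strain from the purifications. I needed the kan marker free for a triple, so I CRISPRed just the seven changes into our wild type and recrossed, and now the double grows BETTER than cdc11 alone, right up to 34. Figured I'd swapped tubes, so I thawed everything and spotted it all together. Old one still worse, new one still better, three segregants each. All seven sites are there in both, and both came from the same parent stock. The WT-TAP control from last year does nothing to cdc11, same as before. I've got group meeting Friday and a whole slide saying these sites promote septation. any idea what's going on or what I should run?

My bet is the TAP tag. A tag can alter a mutant protein enough to reverse a genetic interaction, and WT-TAP only shows that it's harmless on wild-type protein. The other candidate is an extra mutation in either strain, probably linked, since the segregants agree.

Before Friday, blot 7A-TAP against WT-TAP, including the untagged pair if you have an antibody, though normal levels won't clear the tag. Sequence the whole locus in both, and score septation at 30 and 34.

The deciding test is to add TAP to the CRISPR allele, remove it from the old one, and recross. Spot wild type and 7A, each with and without TAP, together in cdc11-123. If the phenotype doesn't follow the tag, backcross and test independent CRISPR clones.

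Change the slide to show both results, and hold the triple. The untagged allele is more trustworthy, so say that 7A suppresses cdc11-123. These sites may actually restrain septation, but the alanines could have effects beyond blocking phosphorylation.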